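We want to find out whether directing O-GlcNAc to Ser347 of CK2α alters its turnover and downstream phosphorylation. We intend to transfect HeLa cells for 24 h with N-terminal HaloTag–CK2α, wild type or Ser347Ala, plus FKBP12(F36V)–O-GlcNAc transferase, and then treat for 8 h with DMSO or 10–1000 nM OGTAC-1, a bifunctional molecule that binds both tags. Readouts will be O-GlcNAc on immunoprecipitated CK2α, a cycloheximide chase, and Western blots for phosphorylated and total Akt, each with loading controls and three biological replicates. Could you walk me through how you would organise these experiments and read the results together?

Your DMSO and treated samples differ in HaloTag occupancy and transferase recruitment as well as Ser347 glycosylation. Either could alter stability, but both also occur with Ser347Ala, so the mutant should account for them. Because the mutation may shift baseline turnover, compare each construct with its own DMSO control, then compare those responses.

The tag could conceivably disable the kinase, but CK2α generally tolerates N-terminal fusions, so I would not expect that. Endogenous CK2 matters more, since it also phosphorylates Akt and could dilute a real change.

I would run the dose series first, normalising O-GlcNAc to captured fusion protein, and choose the dose giving the clearest wild-type increase over the mutant. After 8 h at that dose, start the chase with compound maintained, normalising each curve to its own time zero. In parallel wells without cycloheximide, measure Akt phospho-Ser129, the direct CK2 site, against total Akt and check fusion abundance.

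Your design should answer the question. Increased glycosylation with altered decay or Akt phosphorylation, all lost in Ser347Ala, supports a Ser347 effect. Changes shared by both constructs implicate other sites or the compound, while unchanged Akt alone would not exclude altered kinase function.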